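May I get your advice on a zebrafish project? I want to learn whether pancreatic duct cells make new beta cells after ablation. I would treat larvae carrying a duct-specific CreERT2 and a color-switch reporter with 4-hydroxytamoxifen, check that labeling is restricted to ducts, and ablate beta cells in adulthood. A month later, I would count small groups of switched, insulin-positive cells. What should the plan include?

Include fish that go through everything except induction. Your larval check shows where the label starts, but cannot reveal recombination during later growth or regeneration. Mouse mammary tracing illustrates the danger: K14-rtTA/TetO-Cre gives basal-only labeling in induced virgins, and still produces small luminal clones in lactating females never exposed to inducer. Your fish line may or may not have appreciable background.

Split siblings carrying every transgene between 4-hydroxytamoxifen and vehicle. Raise them alike, ablate at the same age, and collect after the same recovery. For several fish per group, count switched beta cell clusters per amount of islet tissue and note whether switched duct cells lie beside them. Each fish is one replicate.

If vehicle fish have about as many clusters, I would lean toward leak. If induced fish have clearly more, verify that the pulse marked no endocrine cells and seek agreement from an independent tracing approach before assigning a duct origin. Set aside the vehicle siblings from your next clutch.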